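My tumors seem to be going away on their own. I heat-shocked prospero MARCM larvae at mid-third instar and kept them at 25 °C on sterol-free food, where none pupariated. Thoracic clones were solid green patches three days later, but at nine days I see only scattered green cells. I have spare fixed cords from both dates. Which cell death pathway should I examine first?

Such images can arise when aging prospero neuroblasts slip toward quiescence and stop showing GFP. Many remain in place and keep Miranda, so first establish whether cells are missing.

Stain both batches for Miranda and DNA. Ignoring GFP, count all neuroblasts in abnormal clusters, skipping the isolated ones at normal sites. Then score how many are green. If totals hold while the green proportion drops, you have lost label. Pursue death or differentiation if totals also fall. Clustering is only indirect evidence of clonal origin, so confirm its absence in equally old, uninduced siblings on that food.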